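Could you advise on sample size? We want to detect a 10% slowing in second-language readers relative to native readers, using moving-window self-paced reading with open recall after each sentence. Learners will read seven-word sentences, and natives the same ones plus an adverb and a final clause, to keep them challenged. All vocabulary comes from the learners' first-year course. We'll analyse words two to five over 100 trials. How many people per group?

Unfamiliar words would ordinarily be my concern, but first-year vocabulary takes care of that.

Before counting people, notice that your groups get tasks of different sizes. People can adjust their tempo to the whole job, including the parts that everyone shares, and recruiting more of them only measures that bias more precisely.

Your natives have the bigger job, and in this paradigm that means faster reading, possibly because the mask advertises how many words are coming. Learners would look slower even if language background made no difference.

Lengthening a sentence can cut times on its unchanged words by roughly 25%, despite making recall harder. That is only a starting estimate, but it dwarfs your 10%. Give both groups the same sentences, at a length the learners can manage, with identical probes and trial counts. Pilot that version, estimate participant and item variances in log reading time, and simulate power for a group difference of log(1.10), about 0.095. Take your sample size from that simulation.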